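**Interpreting a successful rescue**

An output that needs little of a component says little about how much remains. Bloodstream trypanosomes keep growing after losing most of their mitochondrial ATPase, and become only slightly more sensitive to its direct inhibitor. Blocking delivery of its fuel exposes the loss far better, possibly because the depleted enzyme has no margin left.

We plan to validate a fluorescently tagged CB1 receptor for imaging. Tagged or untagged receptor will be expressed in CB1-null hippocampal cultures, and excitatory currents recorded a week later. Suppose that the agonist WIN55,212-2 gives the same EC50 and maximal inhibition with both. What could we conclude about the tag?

We could conclude only that it permits a normal WIN response. Like the parasite's direct inhibitor, this obvious probe may be a poor discriminator, probably because its high efficacy leaves receptors in reserve. We might go on to image a badly compromised protein.

An unchanged WIN curve can accompany CB1 impairment that almost abolishes endocannabinoid signaling. The evidence is mixed across laboratories, and a tag's effect needs its own test. Compare both constructs using the endocannabinoid 2-AG, at roughly 0.1–10 µM, and the partial agonist THC, at 0.01–1 µM, with stimulation at 0.1 Hz. Accept the tag as functionally neutral here only if these curves also match.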